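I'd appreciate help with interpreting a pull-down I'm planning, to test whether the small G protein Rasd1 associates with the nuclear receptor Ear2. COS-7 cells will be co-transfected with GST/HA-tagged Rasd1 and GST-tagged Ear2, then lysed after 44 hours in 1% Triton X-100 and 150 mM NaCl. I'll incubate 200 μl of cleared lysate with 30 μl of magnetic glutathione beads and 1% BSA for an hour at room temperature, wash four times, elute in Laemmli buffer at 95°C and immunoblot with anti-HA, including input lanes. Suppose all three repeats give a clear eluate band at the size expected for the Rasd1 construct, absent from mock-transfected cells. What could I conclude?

Glutathione beads capture any protein carrying folded GST. Your Rasd1 construct has its own GST tag, so it will bind the beads directly and give an anti-HA band whether or not Ear2 is present. No nonspecific sticking is needed, and BSA and washing will not prevent it. Mock cells lack the band simply because they lack the construct.

You could conclude only that tagged Rasd1 was expressed and captured. The three repeats would say nothing about association with Ear2.

Use HA-Rasd1 without GST, and compare its recovery with GST-Ear2 against GST alone, at similar inputs. Enrichment with GST-Ear2 would support an association, though not necessarily a direct one.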